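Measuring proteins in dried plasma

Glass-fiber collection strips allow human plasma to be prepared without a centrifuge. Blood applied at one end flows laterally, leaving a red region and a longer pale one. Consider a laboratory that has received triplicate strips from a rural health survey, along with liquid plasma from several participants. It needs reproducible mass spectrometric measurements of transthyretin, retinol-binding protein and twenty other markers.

The pale region looks uniform, which invites cutting wherever is convenient. However, its first 5 mm may yield nearly twofold more protein per unit area than the remainder, where recovery tapers gradually. Position is therefore the chief thing to control.

Measure from the red-cell edge, remove the first 5 mm, and extract the next 15 mm in one piece, staying within the plasma. Estimate its volume as area multiplied by a factor calibrated against liquid plasma.

Replicates may still differ by an offset common to all proteins, visible when relative deviations from replicate means are plotted by strip. Correct this by multiplying each response by the ratio of mean total protein to that strip's total. Archive the original values, because this scaling also removes biological differences in total protein. Each marker should then show a coefficient of variation below 20%, and its strip-to-liquid ratio should be examined in several participants.

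The gradient's cause is unknown and its documentation is limited. Verify the window beforehand using unnormalized 5 mm sections of triplicate strips from at least two donors. These distances do not transfer to conventional dried blood spots.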